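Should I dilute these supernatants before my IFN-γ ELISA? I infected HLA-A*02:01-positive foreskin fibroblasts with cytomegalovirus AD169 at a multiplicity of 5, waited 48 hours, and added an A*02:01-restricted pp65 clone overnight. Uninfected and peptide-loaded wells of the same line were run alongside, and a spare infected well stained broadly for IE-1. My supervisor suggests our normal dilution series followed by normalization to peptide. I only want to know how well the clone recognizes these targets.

Yes, run the normal series.

There is a similar experiment in which diluting could waste the plate. With the clinical-like strain TB40-BAC4, A*02:01-restricted pp65 recognition can sit at background when T cells first arrive at 48 hours. That can happen despite IFN-γ pretreatment, and although the virus lacks US2, US3 and US6. The probable reason is that its smaller pp65 supply lets US11 suppress presentation.

You used AD169, however. It delivers plenty of pp65, which gets presented before evasion takes hold. Recognition declines afterwards, but a measurable response at your time point is a reasonable expectation. Proceed as follows.

1. Spin the supernatants to remove cells, keeping replicate wells separate.
2. Prepare your usual series for the infected and peptide-loaded samples. Neat, 1:5 and 1:25 would be a sensible start. Run the uninfected samples neat.
3. Put the standards and a medium blank on the same plate.
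4. For each sample, choose a reading within the standard curve and multiply it by the dilution factor. Where two dilutions are in range, check that their corrected values agree.
5. Calculate (infected − uninfected) / (peptide-loaded − uninfected), and report the mean and spread across replicates.

Provided the peptide wells respond well and the uninfected wells stay low, you can read that fraction in the ordinary way, as recognition of these infected cells relative to peptide-loaded ones. Your staining has already confirmed infection, so this question needs no redesign.

Put the strain name beside the result, because the number will not predict what happens with clinical-like viruses. Findings with those are mixed across labs, and some designs, such as continuous co-culture with engineered T cells, do give pp65 responses. If you ever switch, check timing, dose and effectors in your own system first.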